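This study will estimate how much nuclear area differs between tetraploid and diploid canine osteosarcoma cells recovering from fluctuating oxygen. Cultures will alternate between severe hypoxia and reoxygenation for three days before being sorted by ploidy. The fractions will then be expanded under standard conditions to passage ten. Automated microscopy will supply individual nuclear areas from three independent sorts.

The reference will be sorted diploids that have never been hypoxic and have undergone the same number of passages. Exposed diploids will be analysed as an outcome. In the human Ewing sarcoma line SK-ES-1, diploids sorted after continuous severe hypoxia have normal nuclei at first, then resemble their tetraploid siblings after 6–10 passages. Unexposed diploids remain as they were. Subtracting one exposed fraction from the other consequently hides the enlargement they share. This has not been established for dog cells or cycling oxygen, so our analysis will test for it.

Each sort will yield four fractions: diploids and tetraploids, with and without exposure. Gates will combine DNA staining with a cell cycle reporter to distinguish G1 tetraploids from G2/M diploids. All fractions will be imaged alongside parental cells just after sorting and at passage ten.

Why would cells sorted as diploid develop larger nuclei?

Where it is known to occur, the change depends on the earlier hypoxia, but the mechanism is unknown. Exposure might leave a lasting tendency to become polyploid, or rare polyploid cells collected with the diploids might outgrow them. Area measurements cannot distinguish these possibilities.

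For each sort, we will express nuclear area relative to the parental line, compare each fraction's late and early values, and confirm that the reference is stable. Enlargement in exposed diploids will prompt a DNA content measurement before any statement about their ploidy. No difference will be assigned to ploidy alone without examining the unexposed tetraploids. Should exposed cells that remain diploid be required, we will first try freshly sorted material and verify ploidy at use, since the onset of drift is undetermined.

At passage ten, stability in both diploid fractions will allow the analysis to proceed against the unexposed reference. A shift in both will trigger an audit of culture, sorting and imaging. Enlargement confined to the exposed diploids will disqualify them as a diploid control.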